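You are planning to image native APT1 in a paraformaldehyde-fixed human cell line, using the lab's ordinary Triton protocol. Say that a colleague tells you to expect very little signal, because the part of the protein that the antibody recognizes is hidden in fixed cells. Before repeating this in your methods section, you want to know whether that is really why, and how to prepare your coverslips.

A masked epitope is a possible explanation, but it has not been demonstrated. Ordinary staining can miss APT1, and SDS with heat reveals a mainly mitochondrial signal. You can choose a protocol without knowing why.

1. Fix and quench both control and APT1-depleted cells. Labs report differing outcomes, so you need a test of specificity in your own hands.
2. Give half of each set 0.1% Triton for 5 minutes, to see what the ordinary protocol detects.
3. Give the rest antigen retrieval, to see what Triton may miss. Use 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0, for 30 minutes, then heat at 95°C for 5 minutes.
4. Wash, block and stain everything together, so that the images are comparable. Count only signal that depletion removes.
5. Keep Triton if it gives that signal, and adopt retrieval if it alone does. If both give specific but different patterns, let fractionation decide the location.
6. In your methods, state the treatment and the depletion result, since those are what you have established.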